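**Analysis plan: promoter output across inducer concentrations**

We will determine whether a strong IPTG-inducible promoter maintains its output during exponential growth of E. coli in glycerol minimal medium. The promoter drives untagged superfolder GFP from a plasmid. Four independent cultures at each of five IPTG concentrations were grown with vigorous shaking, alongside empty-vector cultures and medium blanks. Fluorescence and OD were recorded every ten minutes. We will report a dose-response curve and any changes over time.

The reporter is superfolder GFP in aerated culture, so conventional analysis is appropriate. Strong expression in glycerol minimal medium can give a false appearance of promoter shutdown with EcFbFP or PpFbFP, which undergo degradation and may outstrip the flavin supply. Superfolder GFP is stable, uses no flavin, and has the oxygen it needs to mature here. We will therefore use the existing measurements without an additional reporter.

1. We will subtract medium blanks from both channels and exclude readings outside the instrument's linear range.

2. For each culture, we will identify the interval in which ln(OD) is linear with time and fit its slope, μ. Readings immediately after induction will be omitted to allow for chromophore maturation.

3. We will calculate fluorescence/OD and subtract the empty-vector ratio at comparable density. The corrected value will be called c. Values indistinguishable from background will be reported as below detection.

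4. We will fit the slope s of ln(c) against time within that interval, using shorter windows if the plot is curved.

5. We will estimate promoter output as c(μ + s), in fluorescence units per OD per hour. This accounts for both accumulation and dilution by growth, and it reduces to cμ when c is constant.

6. We will plot mean output against IPTG concentration with 95% confidence intervals, treating each independent culture as one replicate. Growth rates will appear alongside so that any expression burden is visible.

7. We will compare output in the early and late halves of each culture's interval, reporting the mean paired difference and its confidence interval at each dose.

A reproducible fall in calculated output will be interpreted as reduced expression from the promoter. Level output will be reported as sustained activity, within the precision of the estimate. Conclusions will apply to the exponential interval analyzed.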